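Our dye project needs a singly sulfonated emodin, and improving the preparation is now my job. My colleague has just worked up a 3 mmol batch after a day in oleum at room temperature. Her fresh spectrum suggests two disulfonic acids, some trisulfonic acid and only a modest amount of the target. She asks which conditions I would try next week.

First I should get her entire acidic residue stirring in acetonitrile/hexane and give it three hours at room temperature. Away from sulfur trioxide, the surplus sulfonic acid groups come off, presumably by hydrolysis. Ranking positions by crowding only suggests which leaves first. It cannot tell me the endpoint, and here both disulfonic acids should disappear along with the trisulfonic acid, converging on a single monosulfonic acid. Screening milder reagents would chase selectivity that I can get after the reaction. Once repeat spectra of every phase confirm conversion, we can run the column.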